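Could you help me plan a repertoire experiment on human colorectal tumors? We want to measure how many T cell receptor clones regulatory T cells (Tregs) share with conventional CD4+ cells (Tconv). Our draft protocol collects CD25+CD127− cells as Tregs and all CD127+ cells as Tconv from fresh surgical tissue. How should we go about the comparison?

Your Tconv gate admits CD25+CD127+ cells. In human breast tumors, these can resemble activated Tregs and share their clones, so counting them as conventional can raise measured overlap. In colorectal tumors, treat that as a risk to check.

Sort CD25−, CD25+CD127− and CD25+CD127+ cells separately. Compare their FOXP3, CCR8 and CTLA4 staining within each tumor, remembering that resemblance doesn't establish origin. Calculate each patient's overlap with the double-positive cells separate, then pooled into Tconv. A clear change means that your result depends on the gate, in which case report both values.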